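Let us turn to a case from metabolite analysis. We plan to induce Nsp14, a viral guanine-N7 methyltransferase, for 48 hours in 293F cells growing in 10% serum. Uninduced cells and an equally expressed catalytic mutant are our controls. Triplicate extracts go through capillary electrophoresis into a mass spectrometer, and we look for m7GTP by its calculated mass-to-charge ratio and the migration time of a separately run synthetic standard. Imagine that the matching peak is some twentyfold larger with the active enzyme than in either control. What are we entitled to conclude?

Consider what a GTP molecule meets in these cells. For two days it shares the cytoplasm with a methyltransferase and continually replenished S-adenosylmethionine. Nsp14 can methylate free GTP as well as RNA caps, so m7GTP is a chemically reasonable product. The equally expressed mutant shows that induction and protein burden alone do not explain the peak.

The cell then experiences harvesting, washing and extraction, during which triphosphates can turn over quickly and m7GTP can hydrolyse or, in alkali, undergo ring opening. Could handling create the difference? Losses would have to be about twentyfold greater in both controls, or the enzyme would have to keep working in the extract. With an ordinary cold solvent quench, neither is likely. Active Nsp14 may also slow translation and growth, but changes in cell number or general nucleotide content are unlikely to approach twentyfold, and GTP in the same runs will show this.

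In the capillary, the molecule travels with salts that the separate standard lacks, so its migration can shift, and other methylated GTP isomers share its mass. However, N7 methylation gives the base a positive charge that helps distinguish it electrophoretically, and an unrelated isomer would have to both match the standard and depend on an active N7 methyltransferase. That is an unlikely coincidence. Spiking in the standard and checking for the methylguanine fragment would firm up the assignment.

You are entitled to conclude that Nsp14's methyltransferase activity causes substantial accumulation of a metabolite that is very probably m7GTP, with roughly twentyfold more signal at 48 hours. Direct methylation of free GTP is the likeliest route, although this experiment does not exclude a contribution from cap turnover and rephosphorylation. It also does not establish the absolute concentration, any functional effect, or that the same happens during infection.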